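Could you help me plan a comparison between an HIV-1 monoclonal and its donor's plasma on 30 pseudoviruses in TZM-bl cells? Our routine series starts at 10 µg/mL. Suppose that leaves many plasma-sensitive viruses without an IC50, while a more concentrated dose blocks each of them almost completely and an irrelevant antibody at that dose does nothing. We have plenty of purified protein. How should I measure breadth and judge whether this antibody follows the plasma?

Extend the dilution series and use IC50 as usual. That measure hides real activity when curves level off below 50% inhibition, because then no concentration can supply a value. In your case, a higher dose blocks each of the viruses in question almost completely. Their curves must cross 50%, and your routine series simply stops too early.

1. Start the new series at the concentration that gives nearly complete inhibition. Make threefold dilutions, continuing far enough to bracket 50% for the most sensitive viruses as well.

2. Run all 30 viruses in replicate, with virus-only wells, cell-only wells and the irrelevant antibody over the same range. Titrate the plasma against the same virus stocks.

3. Subtract the cell-only signal, then calculate percent inhibition as 100 × (1 − sample/virus-only signal).

4. Fit each curve and read the concentrations giving 50% and 80% inhibition. Record maximum inhibition too. List any virus that remains uninhibited as having an IC50 above the highest concentration tested.

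5. Calculate breadth as the fraction of viruses with an IC50, and state the top concentration beside it. Give breadth at 10 µg/mL as well, so that readers can compare it fairly with your other antibodies.

6. Call plasma positive where its ID50, the dilution giving 50% inhibition, is beyond 1:100. Tabulate the viruses neutralized by both samples, by only one and by neither.

7. Calculate Spearman's correlation between IC50 and reciprocal plasma titre, giving resistant viruses tied ranks at the least sensitive end. Tracking appears as a strong negative correlation, since viruses that need little antibody also have high plasma titres.

If the calls overlap and the correlation is strongly negative, keep the antibody as a candidate of modest potency and proceed to epitope mapping. Otherwise, give priority to other clones. Make that decision on the IC50s from the extended series.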